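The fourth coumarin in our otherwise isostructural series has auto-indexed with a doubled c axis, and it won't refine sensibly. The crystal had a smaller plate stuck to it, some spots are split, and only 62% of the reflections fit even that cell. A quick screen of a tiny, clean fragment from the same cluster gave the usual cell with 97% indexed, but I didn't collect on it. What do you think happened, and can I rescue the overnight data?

You most likely collected on two slightly misaligned crystals, and the indexer doubled c to fit spots from both. The attached plate, split spots and normal cell from the clean fragment all point that way. There's a good chance of rescuing the data by treating them like a non-merohedral twin.

1. Return to the raw frames and harvest spots from across the whole run. Look for two rotated lattices in the reciprocal lattice viewer.
2. Index the stronger lattice with the fragment's cell, then index the leftovers with that same cell, using CELL_NOW or the CrysAlisPro twin tools. Together they should account for about 90% or more. If many remain, look for a third domain.
3. Check the rotation between them. A few degrees about an arbitrary axis suggests the attached plate, while 180° about a simple direct or reciprocal axis indicates a true twin. The processing is the same.
4. Integrate the domains together and scale with TWINABS or the CrysAlisPro equivalent, writing both HKLF 4 and HKLF 5 files.
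5. Solve with the HKLF 4 data, or start from an analogue's coordinates in the same setting. Then refine against HKLF 5 with one BASF for two domains, starting near 0.2. If the second domain is weak, the major domain's HKLF 4 file may give the better result, so compare bond precision and residual density.

Before discarding the doubled cell, inspect its odd l reflections in reconstructed precession images. A real superstructure would give spots exactly halfway between the main layers that the second domain cannot explain. That is unlikely unless you screened the fragment at a different temperature, in which case a transition on cooling is possible.

If overlap defeats the integration or R1 stays above roughly 8 to 10%, collect on the clean fragment with longer exposures, using copper radiation if available. Put it somewhere safe now, as another night's collection beats days of reprocessing.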